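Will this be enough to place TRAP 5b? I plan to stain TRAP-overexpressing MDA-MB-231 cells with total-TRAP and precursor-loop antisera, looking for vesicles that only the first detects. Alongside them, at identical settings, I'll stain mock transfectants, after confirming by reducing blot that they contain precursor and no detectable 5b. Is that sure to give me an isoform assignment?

No. It's the right control, but expect it to block the assignment. With the rabbit antiserum pair, 4% paraformaldehyde and 0.1% Triton X-100, mock MDA-MB-231 cells have vesicles that stain for total TRAP and lack loop signal, despite having no detectable 5b. The same pattern in overexpressers therefore can't identify 5b.

A provisional assignment is reasonable only if your mocks stain brightly enough to judge and the discrepancy appears solely in cells with cleavage. Run the experiment as designed. If the mocks show the discrepancy or are too dim, write "total-TRAP-positive vesicles" and name no isoform.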